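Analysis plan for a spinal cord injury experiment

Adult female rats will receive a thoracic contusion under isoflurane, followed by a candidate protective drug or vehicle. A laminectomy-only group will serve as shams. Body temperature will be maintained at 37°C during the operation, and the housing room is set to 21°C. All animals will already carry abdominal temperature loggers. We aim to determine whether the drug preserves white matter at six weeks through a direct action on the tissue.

Temperature analysis will center on early recovery, because surgical readings cannot establish what happens off the pad. Thermoregulation can remain depressed after isoflurane has largely cleared. Without warming, we anticipate that every group could reach about 34.5°C some 45 minutes after waking. We will not assume that injury produces an offsetting fever. Because this estimate comes from rats without cord injury, a pilot will check it in sham and injured animals.

Study cages will sit half over 37°C mats for approximately six hours. We will log core temperature at five-minute intervals for 24 hours, record air temperature at the cages, and prolong warming if animals cool afterward.

For each rat, we will extract the lowest temperature, its time from waking, and the minutes spent below 36°C. We will compare these between treatments and also report absolute values, since groups that match may all be hypothermic.

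Shared cooling might enhance a drug's effect, although this is unproven. We will therefore describe protection as independent of cooling only if it holds under measured normothermia.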